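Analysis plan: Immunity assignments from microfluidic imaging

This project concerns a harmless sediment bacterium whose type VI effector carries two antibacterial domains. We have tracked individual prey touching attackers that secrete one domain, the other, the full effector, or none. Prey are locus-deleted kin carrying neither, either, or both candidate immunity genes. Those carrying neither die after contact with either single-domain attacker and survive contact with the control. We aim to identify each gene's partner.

We will map both pairs from the existing recordings. A second species and an attacker lacking other effectors become necessary when kin survive a domain despite having no immunity, which can conceal a pair. Both domains kill our unprotected kin, so that concern does not apply.

For each attacker and prey combination, we will calculate the fraction of contacted cells dying per independent replicate. We will assign a gene to a domain when it reduces death and the other gene does not, then check that withstanding the full effector requires both genes.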